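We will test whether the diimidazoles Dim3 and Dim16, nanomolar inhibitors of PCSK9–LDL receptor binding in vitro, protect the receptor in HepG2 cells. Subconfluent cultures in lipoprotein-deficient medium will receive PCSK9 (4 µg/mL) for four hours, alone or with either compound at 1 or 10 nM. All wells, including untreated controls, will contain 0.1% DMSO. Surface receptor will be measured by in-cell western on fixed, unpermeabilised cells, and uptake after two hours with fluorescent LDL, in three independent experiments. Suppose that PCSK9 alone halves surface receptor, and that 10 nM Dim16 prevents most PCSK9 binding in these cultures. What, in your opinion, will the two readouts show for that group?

I'll follow the receptor. Lipoprotein-deficient medium raises its synthesis, and it then cycles between the surface and endosomes. Bound PCSK9 diverts it to lysosomes, which here halves the surface pool. If Dim16 prevents most binding, most of those receptors should keep recycling.

My first hesitation is stoichiometry. PCSK9 at 4 µg/mL is roughly 55 nM, so 10 nM compound could occupy only about a fifth of it. That would matter if protection required one-to-one capture of all the added protein. But I am given that most binding is prevented in these cultures, so the shortfall raises a question about mechanism without changing the prediction.

Next, could a spared receptor be missed or be useless? Staining unpermeabilised cells leaves internal receptor uncounted, but that is appropriate, because surface receptor is what captures LDL. Dim16 would have to block LDL binding or recycling as well to separate the two readouts. Nothing suggests this, and PCSK9 binds the EGF-A domain, whereas LDL binds the separate ligand-binding repeats. Fluorescent LDL then accumulates inside the cells, with some receptor-independent uptake adding a background that narrows the differences without reversing them.

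I expect both readouts to be clearly higher than with PCSK9 alone and to approach the untreated control. As a rough estimate, surface receptor should be 80 to 95% of untreated, compared with 50%, and LDL uptake should recover a similar share of its loss.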